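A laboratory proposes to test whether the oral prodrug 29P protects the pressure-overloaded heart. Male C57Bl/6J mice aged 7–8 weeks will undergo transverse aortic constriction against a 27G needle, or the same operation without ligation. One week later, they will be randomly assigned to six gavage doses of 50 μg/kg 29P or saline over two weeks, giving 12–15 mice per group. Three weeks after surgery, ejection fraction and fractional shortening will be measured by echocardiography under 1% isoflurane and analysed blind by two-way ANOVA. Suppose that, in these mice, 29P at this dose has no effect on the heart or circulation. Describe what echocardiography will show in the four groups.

I start with the load on the ventricle. A 27G constriction should produce hypertrophy and usually some systolic impairment by three weeks. The drug's absorption and conversion cannot change the prediction, since this dose is stipulated to have no cardiovascular effect, and the saline groups share the gavage stress.

Could I lose particular mice before measurement? Banding varies in severity and kills some animals, but most deaths come early, before randomisation. Later losses would have to differ by treatment to bias the comparison, and I see no reason for that.

Next, contraction becomes chamber dimensions under anaesthesia. Isoflurane can depress function, but 1% is light and common to all groups, so it should neither hide the banding effect nor create a drug effect. Both indices derive from closely related dimensions and should move together.

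I expect both sham groups to be normal and alike, with ejection fractions of roughly 55–65% and fractional shortening of 28–35%. Both constricted groups should have thicker walls and similarly reduced, more variable function, roughly 40–50% and 20–25%, with some mice still compensated. The ANOVA should show an effect of surgery but, apart from chance, no treatment effect or interaction, correctly indicating no protection by 29P.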